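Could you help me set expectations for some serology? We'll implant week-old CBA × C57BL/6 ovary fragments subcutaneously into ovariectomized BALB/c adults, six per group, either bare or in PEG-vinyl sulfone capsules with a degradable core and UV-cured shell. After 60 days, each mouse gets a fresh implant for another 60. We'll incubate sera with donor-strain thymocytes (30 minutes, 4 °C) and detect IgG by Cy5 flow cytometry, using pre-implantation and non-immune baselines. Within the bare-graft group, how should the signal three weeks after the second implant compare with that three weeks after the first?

The signal should be clearly higher three weeks after the second bare implant than three weeks after the first, and positive in more of the mice if some responded weakly at first.

BALB/c mice are H-2d, so both the H-2k and H-2b molecules on the donor tissue are foreign. The first graft has to prime naive T and B cells, and class-switched antibody takes roughly two to three weeks to build. With small ovary fragments, day 21 IgG may be anywhere from barely above baseline to moderately positive. By day 60, the mice should have rejected the graft and formed donor-specific memory. The second implant then recalls that response within about a week, adding more IgG of higher affinity to whatever persists from the first. Thymocytes carry enough donor MHC class I to report this, and they have little surface immunoglobulin or Fc receptor to raise the background.

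The size of the increase is harder to predict than its direction, because fluorescence is proportional to antibody concentration only below saturation. Choose a serum dilution that keeps a late sample on scale, stain both time points in the same run, and compare median Cy5 intensity within each mouse against its own pre-implantation serum. Expect some spread among the six, with an overall pattern of a slow primary rise followed by a faster, stronger secondary one.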